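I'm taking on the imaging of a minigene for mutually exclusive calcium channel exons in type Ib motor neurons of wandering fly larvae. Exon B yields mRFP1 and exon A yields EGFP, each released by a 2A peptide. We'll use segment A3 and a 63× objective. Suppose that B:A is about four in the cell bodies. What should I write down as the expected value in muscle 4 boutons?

I'm being asked to carry a number from where a signal is made to somewhere far away. A shared source makes equality tempting, but it doesn't ensure that two products accumulate in the same proportions at a distance.

Nuclear splicing and freely moving fluorophores suggest four. Yet in these neurons, reporters for mutually exclusive exons show a stronger dominant-exon bias in terminals. I couldn't have deduced that, and its cause is unknown. Writing down four would probably set my expectation too low, and I might discard good boutons as faulty.

My prediction is that B stays ahead, by more than four to one. There is no established multiplier, and the evidence comes from one gene, so I'll measure the shift with a two-sided test.

That takes a second construct with B in green. For each construct and larva, I'll calculate D = log2[(B/A in boutons)/(B/A in somata)] at fixed settings. Both constructs should give positive D if the shift follows the exon; a color artifact reverses the sign. Their mean estimates the color-independent shift, and half their difference estimates the color effect.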